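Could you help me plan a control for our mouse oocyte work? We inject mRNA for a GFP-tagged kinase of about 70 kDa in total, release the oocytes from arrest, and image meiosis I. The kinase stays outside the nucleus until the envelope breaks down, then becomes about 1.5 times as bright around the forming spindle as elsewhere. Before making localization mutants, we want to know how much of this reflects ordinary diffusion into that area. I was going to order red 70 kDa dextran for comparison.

Make polyethylene glycol (PEG) your first candidate, because polymer chemistry may matter more than matching mass. In worm embryos, dextran concentrates around the spindle once the envelope opens, whereas PEG does not. Dextrans of different sizes concentrate on much the same schedule. Should that happen in your oocytes, a dextran correction could reduce a real 1.5-fold enrichment to nothing. The evidence is narrow, the mechanism is unknown, and mouse oocytes may differ, so this plan tests the tracer first.

1. Buy nonreactive rhodamine-PEG of 20–40 kDa. That range is an estimate, allowing for PEG being bulkier than folded protein.
2. Inject arrested oocytes, let the tracer spread evenly, and confirm that the intact nucleus excludes it and that maturation proceeds normally.
3. Film oocytes carrying PEG alone. Look for a spindle-to-cytoplasm ratio that starts low and ends near one. If it ends clearly higher, test another dye or polymer.
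4. Measure free GFP in a separate group. Its final ratio should agree with PEG's, and an equal rise in both could reflect organelle exclusion. Ignore its timing, because it enters intact nuclei.
5. Image kinase and validated tracer together, setting time zero at tracer entry. Measure mean spindle intensity, S(t), leaving out any bright pole foci.
6. Calculate N(t) = S(t)/B for each channel. B would ideally be whole-cell intensity at an early, uniform stage. Your oocytes start with a large dark nucleus, so use cytoplasm from the same frame for both channels.
7. Graph both traces. From the PEG plateau onward, calculate E(t) = N_kinase(t)/N_PEG(t). This correction is reasoned but unvalidated, so publish N beside it and reexamine the tracer if it changes the answer substantially.

Values of E above one would show that passive entry is not the whole explanation. They would not demonstrate a specific binding site. Dextran is still worth running in its own group as a comparison for nonspecific accumulation.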